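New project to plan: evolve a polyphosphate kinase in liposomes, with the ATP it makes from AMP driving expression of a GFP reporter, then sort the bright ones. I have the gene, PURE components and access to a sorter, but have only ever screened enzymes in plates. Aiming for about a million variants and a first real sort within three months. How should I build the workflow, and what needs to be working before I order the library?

Build it around a mock sort of active versus dead kinase, and order the library only once that works. The hard part is that PURE needs ATP to make the kinase, and its own regeneration system will light up GFP regardless.

- In weeks one to three, establish coupling in tubes. Omit creatine phosphate and creatine kinase, then titrate starter ATP, AMP, polyphosphate and magnesium, which polyphosphate chelates. Aim for tenfold more GFP than a catalytic mutant gives. Check whether your enzyme makes ATP or only ADP, which would require myokinase.

- In weeks four to seven, move into liposomes. I'd use emulsion transfer with POPC, matched osmolarities and a red volume marker. Put kinase and GFP on one template, at about 0.2 copies per vesicle, roughly 5 pM for 5 µm vesicles. ATP might leak and feed neighbors, so mix separately prepared, distinctly labeled active and dead vesicles. If the dead ones get brighter than they do alone, try about 30 mol% cholesterol to lower permeability, and retest.

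- In weeks eight and nine, sort a 1:100 active-to-dead mixture. Look for at least tenfold enrichment and reliable full-length PCR recovery.

- Then make the library and collect the top 1% by GFP relative to volume. Tenfold coverage of a million variants means 50 million vesicles, about three hours at 5,000 per second.

Error-prone PCR avoids synthesis delays. If starter ATP gives too much background, express the kinase first and supply a separate reporter reaction by droplet picoinjection. Keep your plate assay for confirming hits.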